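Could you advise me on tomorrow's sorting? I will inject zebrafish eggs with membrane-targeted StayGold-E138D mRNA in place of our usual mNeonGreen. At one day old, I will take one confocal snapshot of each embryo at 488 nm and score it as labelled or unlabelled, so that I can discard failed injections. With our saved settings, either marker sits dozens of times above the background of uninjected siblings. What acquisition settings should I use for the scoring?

Your marker sits dozens of times above background, and you need only a yes or no from one frame. Your saved settings will do.

The change of protein matters when a movie needs all the signal that mNeonGreen provided. In day-old embryos expressing membrane labels from codon-optimised mRNA, E138D is about half as bright, so you would then double its power or choose mStayGold, which roughly matches mNeonGreen. Whatever causes that gap, a twofold difference cannot turn your clearly labelled embryos into negatives. Bleaching has no bearing on a single snapshot either.

Load the usual settings and image a few uninjected siblings to show the background. Photograph the same body region in each injected embryo without changing power or gain. Score an embryo as labelled when it shows clear membrane outlines above that background, and do not count yolk autofluorescence. Keep the positives and discard the failed injections.

You need neither a red reference nor a power calibration for this job, so go ahead and sort as usual.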